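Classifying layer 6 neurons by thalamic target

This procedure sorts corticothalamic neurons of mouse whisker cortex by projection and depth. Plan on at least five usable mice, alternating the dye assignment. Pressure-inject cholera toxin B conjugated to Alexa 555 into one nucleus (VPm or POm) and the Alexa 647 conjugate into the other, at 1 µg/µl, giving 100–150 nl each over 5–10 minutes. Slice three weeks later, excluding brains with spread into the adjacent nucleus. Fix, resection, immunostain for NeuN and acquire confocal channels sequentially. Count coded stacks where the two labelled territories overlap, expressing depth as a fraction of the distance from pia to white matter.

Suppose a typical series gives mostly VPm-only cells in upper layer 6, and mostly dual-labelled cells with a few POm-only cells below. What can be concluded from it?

The series shows that thalamic target varies with depth. Upper layer 6 corticothalamic neurons project mainly to VPm alone, whereas most labelled deeper neurons branch to both VPm and POm, with a small group labelled only from POm. Report each class as a proportion of labelled neurons per depth bin, with the mouse as the unit.

Axons bound for POm can cross VPm, which raises the question of whether uptake in passing created the dual class. For that to happen, most of the labelled POm axons would have to take up tracer at the VPm site. Cholera toxin B enters mainly at terminals, and slow injections of 100–150 nl damage few passing fibres, so this might misclassify occasional cells but is very unlikely to produce a majority. Nor would it explain why POm label is concentrated in the deeper cells.

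Excluding brains with spread, swapping dyes, imaging sequentially and counting only where the territories overlap deal with the other likely sources of misclassification. The two tiers can be accepted as a real difference in projection.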